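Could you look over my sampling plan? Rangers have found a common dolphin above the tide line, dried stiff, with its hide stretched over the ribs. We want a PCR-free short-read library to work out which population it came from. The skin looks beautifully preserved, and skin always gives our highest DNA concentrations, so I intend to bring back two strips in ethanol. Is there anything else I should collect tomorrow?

Make muscle your main sample. Cut deep into the back, below and behind the dorsal fin, bag the tissue, and freeze it at −20 °C without ethanol. Take enough for several extractions, because yields can be tiny.

Your skin strips will probably give more and purer DNA, but concentration does not predict fragment length. In mummified dolphins, frozen muscle can retain longer fragments than skin or muscle in ethanol. Results differ between laboratories, so run both tissues on a gel and choose the more intact extract that meets your provider's requirements.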